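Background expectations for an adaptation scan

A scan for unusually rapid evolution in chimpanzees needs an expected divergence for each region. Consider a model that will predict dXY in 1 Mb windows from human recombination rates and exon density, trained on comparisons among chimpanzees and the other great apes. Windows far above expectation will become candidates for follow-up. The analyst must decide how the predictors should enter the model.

Ape chromosome ends have both elevated recombination and faster divergence. On one chromosome, and possibly others, they dominate enough that the covariance of the two is positive and grows with split time, even though it is negative and sinks in the central half. A single recombination coefficient can thus point the wrong way for interior windows, making ordinary ones look exceptional.

Because laboratories have not all seen the same pattern, diagnose each chromosome before training. Calculate every pair's covariance over the full length and over the central 50%, and fit each series against split time. Repeat for exon density, whose covariance on the known chromosome declines in both cases, more linearly after trimming.

Next, derive slope intervals from resampled genomic blocks, shared among all pairs, and repeat with the central 60%. Opposite trends are supported when the full-length interval lies above zero and the interior intervals lie below. An interval reaching across zero is uninformative about direction.

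Tabulate both slopes for every chromosome. Where the reversal holds, fit separate backgrounds for the interior and the ends before ranking candidates.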